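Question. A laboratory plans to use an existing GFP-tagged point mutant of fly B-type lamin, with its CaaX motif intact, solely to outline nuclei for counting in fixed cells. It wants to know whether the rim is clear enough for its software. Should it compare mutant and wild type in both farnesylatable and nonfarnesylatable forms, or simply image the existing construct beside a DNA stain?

Model answer. A rim can be maintained by more than one mechanism, so its presence says little about any single one. In particular, the farnesyl anchor can hold a poorly polymerizing lamin at the envelope and disguise its defect. That misleads anyone inferring normal assembly from the picture.

Such compensation may well occur here, but the laboratory needs only the picture. An outline held by lipid counts just as well as one held by polymerization, and anchorless constructs could not change the decision. It should take the second option, imaging the existing construct under the intended conditions and checking that the software's outlines match the stained nuclei.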